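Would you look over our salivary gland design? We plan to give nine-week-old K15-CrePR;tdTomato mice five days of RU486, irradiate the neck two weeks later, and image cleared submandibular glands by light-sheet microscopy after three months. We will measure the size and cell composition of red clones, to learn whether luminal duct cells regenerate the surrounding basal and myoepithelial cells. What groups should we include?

Your most important group is one collected before irradiation, to show where the label starts. In adult mouse sweat glands, this driver marks both luminal and myoepithelial cells. Salivary glands may behave differently, but any outer cells labeled at the outset could produce clones that you would wrongly credit to luminal cells.

Pilot your exact dose and reporter, with vehicle mice caged apart. Stain sections for K8, p63 and smooth muscle actin, and count red cells in each compartment, using morphology to separate ducts from acini. Require good luminal duct labeling and barely any elsewhere or in controls.

You could also test induction on postnatal days 5–9, with collection on day 22. That reportedly spares sweat gland myoepithelium, although labs have had conflicting results.

If labeling fails these criteria with clean controls, try another dose or driver. Red controls call for a new reporter or driver. Retest after any change.

Book the irradiation once a schedule passes, and carry irradiated vehicle controls through to the same endpoint staining.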